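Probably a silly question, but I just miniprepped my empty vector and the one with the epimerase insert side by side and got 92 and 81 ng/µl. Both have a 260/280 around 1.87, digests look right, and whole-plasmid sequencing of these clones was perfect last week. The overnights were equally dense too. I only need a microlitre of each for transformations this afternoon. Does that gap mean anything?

No, a gap of about 12% is ordinary variation between minipreps, and you could easily see it with two preps of the same culture. A microlitre of either is plenty, so go ahead without adjusting anything. If you're transforming good competent E. coli, plate just a small fraction of the recovery so that you get single colonies.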